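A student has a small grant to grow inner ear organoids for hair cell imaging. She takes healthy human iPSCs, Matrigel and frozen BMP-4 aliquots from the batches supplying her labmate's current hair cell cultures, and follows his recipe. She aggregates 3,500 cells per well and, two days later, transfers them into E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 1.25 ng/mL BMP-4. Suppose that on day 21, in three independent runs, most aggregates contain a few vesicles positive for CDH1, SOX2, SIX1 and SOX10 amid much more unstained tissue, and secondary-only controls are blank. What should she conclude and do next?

Vesicles carrying CDH1, SOX2, SIX1 and SOX10 together are what otic induction should produce by day 21. Neural crest could explain SOX10, and neuroepithelium could explain SOX2, but neither readily accounts for a CDH1-positive epithelium that also expresses SIX1. Other placodes share some of these markers, although SOX10 in that epithelium strongly favours otic identity. Blank controls exclude secondary antibody background, and staining confined to vesicles argues against indiscriminate primary binding.

The more tempting worry is that so much unstained tissue means BMP-4 ran short. The dose does matter: too little favours neural tissue, while too much favours surface ectoderm at the expense of placodes, and the useful range may depend on the cell line and the potency of the protein. Findings on that dependence differ between labs. Here, however, the cells, Matrigel and aliquots come from the batches already yielding hair cells with this recipe. Vesicles in most aggregates across three runs make a serious dosing error unlikely. These aggregates normally contain abundant mesenchyme and other non-otic tissue, some of which probably supports the vesicles, so reducing it would not necessarily help.

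Nor is a low otic fraction much of a constraint for imaging. A few vesicles per aggregate can each yield a sensory patch with many hair cells, whereas a bulk biochemical assay might need far greater purity. Her tighter limits are money and the weeks required for maturation, and a titration would consume both. There remains a risk that some vesicles will not become sensory, or that large aggregates will develop starved centres, but the labmate's cultures suggest neither is prohibitive, and only further culture will tell.

She should conclude that otic induction has very probably worked, with hair cell formation still to be shown. The next step is to carry the remaining aggregates through her labmate's maturation schedule unchanged and image them at the age when his cultures show hair cells.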